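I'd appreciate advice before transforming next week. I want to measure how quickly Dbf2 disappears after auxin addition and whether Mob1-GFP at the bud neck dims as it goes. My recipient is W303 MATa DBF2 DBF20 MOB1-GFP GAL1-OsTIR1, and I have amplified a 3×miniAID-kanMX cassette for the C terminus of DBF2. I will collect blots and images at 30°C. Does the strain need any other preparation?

Go ahead and tag DBF2 directly. Extra preparation is needed when the target is weakened dbf2-2 and DBF20 is deleted. There, one or three miniAID repeats are lethal before induction, and CDC14-TAB6-1 must be introduced first. Your cells have wild-type DBF2 and retain DBF20, so their survival does not rest on one impaired kinase. Adding the bypass would only complicate your measurement by deregulating Cdc14.

Select transformants on YPD with G418, check both junctions by PCR, and confirm the fusion by western blot. Keep a few independent clones and compare their uninduced growth and Mob1 signal with the parent's.

For the experiment, grow cells in 2% raffinose, add 1% galactose to express OsTIR1, and then add indoleacetic acid, starting at 0.1–0.25 mM. Take paired protein samples and images over time. Include a solvent control and the untagged parent given auxin, and compare cells at the same stage.

Judge depletion from the blot. Continued growth is expected because Dbf20 supplies the essential activity, and Dbf20 may also support some Mob1 localization.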